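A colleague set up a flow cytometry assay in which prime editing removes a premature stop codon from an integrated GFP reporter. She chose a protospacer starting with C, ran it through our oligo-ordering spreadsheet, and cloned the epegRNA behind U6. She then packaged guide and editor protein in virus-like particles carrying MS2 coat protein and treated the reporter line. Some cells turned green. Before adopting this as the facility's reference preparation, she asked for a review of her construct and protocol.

The first thing to inspect is the spacer in the finished plasmid. Ordering templates commonly put a G ahead of any protospacer lacking one, to help U6 transcription, so hers may be 21 nucleotides long. That is often harmless under sustained expression. With particles, it can reduce editing roughly three- to fivefold at some targets, and seeing green cells does not rule out such a loss. Each cell gets a small, brief supply of editor, for which the epegRNA tends to be limiting. The overhang probably impairs loading into Cas9 and may slow nicking. This happens before any readout, so it matters for fluorescence as much as for sequencing.

I recommend the following revisions.

1. Rebuild the spacer as exactly the 20 bases upstream of the PAM, keeping the C. Also make a version with that C changed to G.
2. Confirm that neither the backbone nor the cloning overhang supplies another G.
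3. Where the reporter allows, template nearby silent substitutions to evade mismatch repair. Use a single MS2 hairpin in scaffold stem-loop 2, since more can lower editing. Keep these features identical across variants.
4. Produce and concentrate both designs alongside the 21-nucleotide one, and quantify particles by capsid ELISA.
5. Treat replicate wells with a dilution series matched for particle number, and compare below the plateau.
6. Back up the cytometry by sequencing at about three days, dividing correctly edited, indel-free reads by all aligned reads.
7. If activity stays low, transfect guide plasmid or editor plasmid separately a day before treatment. Rescue by guide alone points to a guide shortage. Measure guide per particle by RT-qPCR spanning the spacer and 3′ extension, normalized to the ELISA.

The supporting evidence covers few targets, and a C start may not be transcribed well, so her own titration should decide which preparation becomes the reference.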